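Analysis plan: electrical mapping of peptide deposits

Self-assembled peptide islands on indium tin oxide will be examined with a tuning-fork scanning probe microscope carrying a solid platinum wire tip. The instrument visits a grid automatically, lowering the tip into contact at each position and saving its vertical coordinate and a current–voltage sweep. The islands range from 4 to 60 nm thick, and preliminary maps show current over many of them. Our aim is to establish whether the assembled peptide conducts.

A probe held above a conductive surface can register leakage at gaps of up to about 20 nm, even though tunnelling fades within a nanometre or two. Our instrument has the same vertical geometry as ordinary conductive AFM, so simply marking every current-carrying pixel as conductive could mislabel thin islands and edges. The evidence is not uniform, and certain setups show hardly any current beyond 2–6 nm. We will therefore test this instrument directly.

1. We will mount insulating vaterite and conducting gold particles, spanning the island heights, on the same oxide substrate. References and peptide will spend a night under vacuum and be mapped in a dry chamber using one tip type and one set of parameters.

2. Roughly 100 sweeps on uncovered oxide will show the largest conductance accessible to us.

3. A non-contact survey will locate the deposits, and the tip will withdraw between grid positions. Every pixel will receive its own height, h = z(tip in contact) − z(substrate), because an island's overall size can exaggerate the local gap.

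4. We will extract G = dI/dV around zero volts and graph it against h for each material.

5. The conclusion depends chiefly on the height beyond which vaterite gives only noise and gold still conducts strongly. All peptide pixels below it will be masked as unresolved, however repeatable they are. If tall vaterite passes current, we will investigate water and contamination first.

6. If too little remains unmasked, we will grow thicker islands and confirm their continuity from topography. Loosely stacked fragments may read as insulating because they touch poorly.

Current confined to masked pixels will be described as observed but not distinguishable from leakage, with no verdict on the peptide. Clear slopes in unmasked regions will count as qualitative evidence of conduction there and as indirect support for thinner islands. Absolute conductivity and carrier identity will remain undetermined.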